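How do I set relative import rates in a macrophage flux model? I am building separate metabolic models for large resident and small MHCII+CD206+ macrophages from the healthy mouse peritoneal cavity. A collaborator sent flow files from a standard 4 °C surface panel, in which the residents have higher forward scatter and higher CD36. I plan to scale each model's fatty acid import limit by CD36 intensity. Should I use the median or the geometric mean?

Either statistic would probably give the higher limit to the wrong model. Your small subset is the stronger BODIPY C16 importer, although both size and cold CD36 staining suggest otherwise. Surface CD36 rises on MHCII-high cells within 20 minutes at body temperature, possibly from an internal store that antibodies cannot reach. That explanation is unproven, but you need a functional measurement regardless.

Ask your collaborator to incubate one million cells in 200 µl RPMI containing 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red for 20 minutes at 37 °C. After two cold washes in BSA buffer, they should add viability and surface stains and run the samples immediately, using both CD206 and MHCII to gate the small subset.

For each mouse, divide the background-subtracted BODIPY median of the small cells by that of the residents. Use this ratio for your relative scaling, and its spread between mice for a sensitivity analysis.

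Four checks will tell you whether the biology supports it:

1. Have fixed, permeabilized cells stained with Fc block for two hours at 4 °C. Catabolic CPT1A and SDHA should be higher in the small subset, and anabolic ACC1 and G6PD in residents.
2. Inspect expression data if you have any. Cd36 and its regulator Pparg should both favor MHCII+ cells.
3. Request CD36 staining with and without 20 minutes of warming. Calculate (warm − background)/(cold − background) within each gate, because pooling can hide the minority's shift. Values over one suggest that your current files understate available receptor.
4. Examine the mitochondrial channels, where the small cells should show greater potential at comparable mass.

The resulting constraint is relative and describes uptake of a fluorescent analog. Do not treat it as an oxidation rate, or assign it all to CD36 without blockade or knockout data. Models of inflamed cavities or other organs will need their own measurements.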